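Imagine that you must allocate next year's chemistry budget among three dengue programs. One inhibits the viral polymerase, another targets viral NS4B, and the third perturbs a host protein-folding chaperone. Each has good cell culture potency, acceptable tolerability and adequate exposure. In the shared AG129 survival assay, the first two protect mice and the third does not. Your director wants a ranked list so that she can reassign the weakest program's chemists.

Your ranking assumes that all three had a fair test. Did they? These mice are missing their type I and II interferon receptors. That matters less for a drug that attacks a viral protein. A chaperone drug works through the cell, and its effect may require interferon even though nothing in its description says so. You could dissolve a team because of your choice of mouse.

So before ranking it, obtain marrow-derived macrophages from AG129 and normal mice. Infect both under the same conditions, with vehicle or a nontoxic dose, and confirm that both yield enough virus to measure inhibition. For each strain, subtract the log10 treated titer from the log10 vehicle titer. Then test whether those reductions differ.

When both strains respond, last place becomes defensible. When neither responds, consider a cell-type restriction. When only normal cells respond, mark the program unresolved and fund a limited follow-up, without expanding it. Include primary human cells and receptor blockade, because this explanation rests on little evidence and the strains differ in other genes.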